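Blue light used to trigger an optogenetic switch can fake a response in a bioluminescence resonance energy transfer (BRET) sensor. In HeLa cells with an ERK sensor using RLuc8 and coelenterazine-h, five seconds of 440 nm light, about 1 to 2 mJ/cm², lowers cyan luminescence and raises the yellow/cyan ratio, even with no switch present. Luminescence recovers within two minutes. Stimulating CRY2 near its absorption peak, the obvious choice, therefore risks an artifact just when you expect real signaling. Be alert whenever you illuminate cells during a luminescence recording.

The dimming arises in the luciferase reaction itself and needs neither the sensing domains nor the fluorescent proteins. One possible explanation is that coelenterazine-h absorbs the light and temporarily alters RLuc8. Alternatively, light may destroy substrate that is then replenished, although this does not readily explain the ratio rise.

1. Stimulate CRY2 at 490 nm instead of 440 nm, using a band that excludes 440 nm. This off-peak light still activates CRY2, and even five seconds at 180 µW/cm² leaves cyan luminescence and the ratio unchanged.
2. Start with one 100 ms pulse at 55 µW/cm². This is a workable dose for recruiting CRY2 fusions to membrane-targeted CIBN and activating Ras, ERK or S6K. Confirm recruitment independently of BRET by watching an mCherry tag on CRY2 move to the membrane.
3. With substrate present, give your planned pulse to cells expressing the sensor without CRY2, and follow cyan, yellow and their ratio from baseline until three minutes afterward. If the ratio moves, switch to 490 nm or lower the dose, then repeat this control and confirm that CRY2 is still recruited.

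Brief, weak 440 nm pulses may or may not cause the artifact, so run the control before trusting them. Do the same for other sensors, cell types, luciferases or substrates, and confirm that any other photoreceptor responds to 490 nm. For CRY2 with an RLuc8 and coelenterazine-h sensor, use 490 nm and keep a pulse that activates the switch while leaving the sensor-only ratio flat.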